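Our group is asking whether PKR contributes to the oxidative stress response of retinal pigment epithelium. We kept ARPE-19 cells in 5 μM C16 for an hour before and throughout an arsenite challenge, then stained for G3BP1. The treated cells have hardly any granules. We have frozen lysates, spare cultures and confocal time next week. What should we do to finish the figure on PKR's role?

Measure whether C16 has moved HuR out of the nucleus. Stain cells given vehicle, C16, arsenite, or C16 plus arsenite, and calculate this for every cell:

HuR ratio = mean nuclear intensity ÷ mean cytoplasmic intensity.

A ratio below the corresponding vehicle control signals relocation. This comes first because your pretreatment can all but abolish granules while leaving eIF2α phosphorylation untouched. Arsenite chiefly activates HRI, yet that fact does not predict what C16 will do. Like actinomycin D, the compound brings HuR and TIA-1 into the cytoplasm, where such proteins are thought to soak up the mRNA that would otherwise condense.

Then complete the figure in this order.

1. Quantify granules with endogenous YB-1, a mainly cytoplasmic protein. Multiply total granule area by the difference between mean granule intensity and nearby cytoplasmic intensity. Do not transfect YB-1, because an excess suppresses assembly.

2. Run several C16 concentrations and preincubation times, and plot granule signal against the HuR ratio. Look for a condition that demonstrably inhibits PKR while HuR stays put. There may be none, so deplete PKR genetically too.

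3. Probe your lysates for phosphorylated and total eIF2α. Undiminished phosphorylation means that assembly fails after that step or through a parallel route.

4. Change the trigger to 2.5 μg/ml puromycin with 10 μM VER-155008. Remove C16 while keeping both present, and fix cells at intervals. Look for granules and nuclear HuR returning together over roughly an hour.

5. To ask whether the nucleus is needed, apply 1 μM cytochalasin D for an hour, spin inverted coverslips at 8,000 × g for 25 minutes at 34°C, wash, and rest them for an hour. Compare suppression in enucleated and intact neighbors. Nuclear dependence is established only for actinomycin D.

The relocation evidence is correlative and limited to one rat kidney line, and C16 might also change phosphorylation of RNA-binding proteins. Claim a role for PKR only if depletion supports it.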